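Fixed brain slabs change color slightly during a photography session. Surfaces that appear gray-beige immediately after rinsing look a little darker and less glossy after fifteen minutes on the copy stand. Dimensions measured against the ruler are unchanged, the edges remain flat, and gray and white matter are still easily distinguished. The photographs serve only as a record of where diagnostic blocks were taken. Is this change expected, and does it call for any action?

Yes, this is expected, and it needs no corrective action. The film of rinse water drains and evaporates on the copy stand, leaving the surface less glossy and slightly darker. With unchanged dimensions, flat edges and clear gray and white matter contrast, your photographs are perfectly good records of the block sites, and such brief surface drying of fixed tissue should not affect the histology.

Carry on as you are, and return the slabs to fixative when you finish. If a session runs much longer, cover the waiting slabs with a damp towel.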